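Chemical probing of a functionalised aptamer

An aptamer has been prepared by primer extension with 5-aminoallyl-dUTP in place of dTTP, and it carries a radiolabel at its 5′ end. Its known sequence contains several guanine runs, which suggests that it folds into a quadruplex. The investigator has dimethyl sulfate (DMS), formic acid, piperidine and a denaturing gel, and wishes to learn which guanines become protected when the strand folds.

Although 5-aminoallyl-dU (X) takes the place of thymine, it gives cleavage bands in both reactions after piperidine treatment. The formic acid ladder must therefore be read as A+G+X, and the DMS lanes as G+X. If you expect gaps at X, each such band pushes later assignments towards the 3′ end by one purine in the ladder or one guanine in a DMS lane. It can also make a protected tract look partly exposed.

Begin by listing every A, G and X. Cleavage at residue n leaves a labelled fragment of n−1 nucleotides.

Anneal matched samples in 50 mM potassium chloride and in 50 mM lithium chloride, which disfavours quadruplexes. Treat them with about 1% DMS for two minutes at room temperature, adjusting so that most strands stay uncut. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. Run the products beside a formic acid ladder of the same modified strand, untreated DNA and a piperidine-only control.

Anchor the numbering on a distinctive cluster, because the shortest fragments may be lost. Bands strong only in the ladder are A. Bands shared with the lithium DMS lane are G or X, and the sequence decides which. Within the resolved region, the ladder count should equal the total of A, G and X.

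Subtract background and normalise to total lane signal. For guanines alone, calculate protection as 1 − (potassium intensity / lithium intensity). Mark X separately, since it does not report guanine N7 accessibility.

This behaviour is known from a qualitative observation on one enzymatically made aptamer, and its mechanism and strength are not established. If assignments are doubtful, probe a thymine version, which should lack the X bands, and compare patterns rather than exact mobilities. A clean piperidine-only lane does not exclude X bands in treated lanes.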